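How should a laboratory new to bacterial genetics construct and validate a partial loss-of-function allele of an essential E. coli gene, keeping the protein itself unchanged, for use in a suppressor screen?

I would weaken translation by changing the gene's chromosomal start codon from ATG to GTG or TTG. Both still initiate with formylmethionine, so the protein is unchanged. Their strength and order vary from gene to gene, and either may barely lower expression, so make and measure both.

1. Check the start site and operon structure in EcoCyc, because the edit could affect an overlapping or downstream gene, and a nearby in-frame start could bypass it. Design two or three weakened ribosome-binding sites too, since many essential proteins are made in excess.
2. In MG1655, supply the wild-type gene from a temperature-sensitive plasmid, so that you don't select suppressors during construction.
3. Edit by lambda Red oligonucleotide recombineering with Cas9 counterselection. Choose a guide that spares both the edited allele and the rescue copy, adding a silent PAM change if needed.
4. Sequence the locus, cure the plasmids, and immediately freeze three independent isolates. Inability to lose the rescue plasmid suggests that the allele is too severe.
5. Measure growth and plating efficiency across media and temperatures. Confirm reduced protein by western blot or targeted mass spectrometry, and show that the gene alone restores growth, which excludes polarity as the cause.
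6. Sequence the genomes of the parent and mutants to exclude existing suppressors.
7. Pilot the screen with 10 to 20 independent cultures grown permissively, plating about 10⁷ and 10⁸ cells under restrictive conditions. Aim for a background of no more than about one colony per million cells.

Expect revertants, since a single substitution restores ATG, along with promoter mutations and gene amplifications. Sequence the locus and its upstream region in each hit before paying for genomes, then confirm candidates by rebuilding them in the original mutant. If revertants dominate, use a ribosome-binding site with several changes.

If no allele gives a usable defect, randomize the start codon with an NNN oligonucleotide, since strengths measured on reporters may not hold for your gene. Screen about 100 edited colonies for slow growth without the rescue plasmid, expecting many to be inviable, and check by mass spectrometry that your chosen allele keeps the normal N terminus. Otherwise, try an inducible promoter or CRISPR interference. Both let you tune severity, although many suppressors will simply break the control system.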